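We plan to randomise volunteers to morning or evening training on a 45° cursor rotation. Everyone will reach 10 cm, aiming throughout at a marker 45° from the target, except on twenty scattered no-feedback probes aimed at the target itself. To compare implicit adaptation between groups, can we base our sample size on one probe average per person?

Whenever a measurement requires pausing an activity, I ask whether some carries on, since the group with more of it would then read higher. That is probably how probes create apparent implicit savings: people aim much further off target early in relearning, and retain a fraction when told to stop.

The bias, however, is that fraction multiplied by the difference in aiming. Your marker sets the same aim in both groups, so a shared leak drops out of the comparison.

Go ahead with the probes. Treat each person's average as one replicate, and calculate group sizes from the between-person spread and the smallest difference you care about.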